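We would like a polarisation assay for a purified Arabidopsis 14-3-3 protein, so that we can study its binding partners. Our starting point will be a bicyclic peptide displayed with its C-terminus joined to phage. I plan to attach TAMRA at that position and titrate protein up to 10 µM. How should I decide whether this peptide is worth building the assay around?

Order an N-terminal TAMRA version too, and keep some peptide unlabelled. Carrying a phage doesn't prove that an end will suit a dye. With fluorescein, a bicyclic peptide can appear upwards of a hundredfold weaker when labelled at its phage-fused C-terminus than at its other end.

Titrate your protein against both tracers, using the same buffer, tracer concentration and incubation time. Fit the curves and look for tight, saturable binding with a useful change in polarisation. Before rejecting the peptide over weak curves, measure the unlabelled material by surface plasmon resonance (SPR). Pay attention to large gaps, because the two techniques seldom agree exactly.

Is trying both ends certain to give you a tracer? No. The effect comes from one peptide that binds E. coli PBP3, and it may not extend to TAMRA or your plant protein. Both ends could be fine, or both poor.

Use the better tracer if either works. If neither does, redesign the label when SPR shows tight binding, and choose another peptide when SPR is weak too.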